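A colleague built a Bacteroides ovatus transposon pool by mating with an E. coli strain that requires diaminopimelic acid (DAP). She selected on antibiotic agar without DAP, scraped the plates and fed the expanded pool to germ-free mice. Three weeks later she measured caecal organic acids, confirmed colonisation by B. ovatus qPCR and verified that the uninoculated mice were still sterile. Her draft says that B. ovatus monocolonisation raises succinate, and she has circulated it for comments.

The word "monocolonisation" is not yet supported. The donor usually resists the selection antibiotic, leaving DAP starvation as the only barrier. Any survivors would have been scraped into the pool, and E. coli able to grow in germ-free mice commonly reaches 10⁹ cells per gram. It also makes succinate. Neither B. ovatus primers nor sterile control mice would expose it.

The priority is shotgun profiling of the existing DNA extracts, or at least E. coli qPCR, with germ-free samples, extraction blanks and a donor-spiked control. Positives need confirmation by donor-specific markers and culture.

She should also plate the expanded inoculum aerobically, with and without DAP. Colonies appearing only with DAP suggest donor, while colonies without it suggest an escapee or another contaminant. Clean plates do not replace testing the mice.

If only B. ovatus is detected, her wording can stand, with a detection limit. If donor is present, she should report a mixed exposure with both loads, and repeat the succinate comparison using pure wild-type B. ovatus before crediting that species.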